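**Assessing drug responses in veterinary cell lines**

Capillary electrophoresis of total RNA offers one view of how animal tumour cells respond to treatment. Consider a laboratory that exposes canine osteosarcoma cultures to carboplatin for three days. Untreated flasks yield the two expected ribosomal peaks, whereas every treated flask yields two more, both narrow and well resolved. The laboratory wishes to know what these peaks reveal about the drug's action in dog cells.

Interpretation begins with the infection status of the culture. In uninfected mammalian cells, chemotherapy typically breaks rRNA into a broad spread of fragments lying between the main peaks and below 18S. Mycoplasma can change this into a few discrete bands. Reading a narrow peak as the signature of a cellular nuclease therefore risks crediting the drug with a pattern that depends on a contaminant. Agreement among flasks offers no protection when they descend from one stock, and intact controls do not exclude infection.

The procedure has three steps.

1. Test the experimental cultures for Mycoplasma by PCR, withholding any mechanistic conclusion until the result is known.
2. If they are positive, repeat the exposure in clean cells or in cells that have been cured and retested.
3. Compare the patterns. Replacement of the peaks by diffuse signal implicates infection, whereas persistence justifies investigating specific cleavage.

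Shape alone cannot decide the matter, because apoptosis and antiviral responses also generate discrete fragments. How widely the infection effect holds across species is uncertain, which makes the direct check necessary in canine cells.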